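Summing pathogen reads from soil is supposed to gauge the threat to potted grass. But the sum covers fungi attacking any plant, and a treatment difference can rest on one that probably lives on stray moss.

Calipers are supposed to size tumors in a mouse's cheek. They grip the surrounding muscle as well, so a nearly absent tumor seems substantial. In both readings, a bystander is counted as the target.

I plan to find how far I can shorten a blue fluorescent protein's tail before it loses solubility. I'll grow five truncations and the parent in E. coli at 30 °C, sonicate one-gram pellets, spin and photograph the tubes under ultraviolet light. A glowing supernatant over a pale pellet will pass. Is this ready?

My glow could include a bystander too, and that would exaggerate the target most where it's scarce. Suspended clumps would be my moss fungus or muscle, and I'd trim too far without knowing.

A fluorescent protein can aggregate and remain bright, and sonication can leave it floating, probably in pieces too small to sediment. I'll judge by gentle detergent extraction instead: 4 mL of B-PER per pellet, 15 minutes of rocking, and 10 minutes above 20,000 × g. With pellets resuspended to equal volume, I'll measure the supernatant's share of fluorescence. Others' experience is inconsistent, so I'll sonicate duplicate pellets too, using mEGFP to verify lysis by both methods, and distrust truncations that pass only when sonicated.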